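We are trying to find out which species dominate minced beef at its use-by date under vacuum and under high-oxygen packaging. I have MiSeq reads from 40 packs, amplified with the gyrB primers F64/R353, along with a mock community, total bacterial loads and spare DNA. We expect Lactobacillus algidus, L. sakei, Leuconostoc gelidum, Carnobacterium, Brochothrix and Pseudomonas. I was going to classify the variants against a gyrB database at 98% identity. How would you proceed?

Count parE reads together with gyrB reads for every species. Your primers amplify both paralogues in Firmicutes, and parE supplies roughly 70–95% of reads in Carnobacterium, 60–90% in Leuconostoc, and 80% in Brochothrix and L. algidus. It supplies only about 30% in L. sakei and none in Pseudomonas. A gyrB database alone would therefore undercount the first four severalfold and favour the last two.

1. Collect both genes from multiple genomes of each expected species. Trim them to the amplified region and label them by species and gene.
2. Classify your variants against the whole collection. Choose cutoffs from the distances within and between reference species, because 98% can reject strains whose gyrB is only about 94–95% identical to that of others in their species.
3. Compute abundance as (species gyrB reads + species parE reads) / (all gyrB and parE reads in that pack). Do not halve the result. Species dominated by parE do not tend to be inflated by summing.
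4. Compute parE / (gyrB + parE) per species and pack. Scatter of ten or so percentage points is ordinary, but investigate much larger swings for low counts or misassignment.
5. If you count lineages, do so separately for each gene, since one strain can contribute a variant of both.
6. Compare the mock with its known composition, and check a subset of packs by genus-level 16S or species-specific qPCR. For qPCR, multiply each proportion by total load, regress against the qPCR estimate on log scales, and inspect residuals by species.

The final profiles are semiquantitative. Lactococcus can read high, Leuconostoc low and Brochothrix very low, and an uncharacterised genus can be missed altogether, so include 16S if the flora is unfamiliar. The losses from filtering are inferred from read shares, and you can check them by scoring your mock both ways. Remeasure the shares if you change primers or PCR conditions.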